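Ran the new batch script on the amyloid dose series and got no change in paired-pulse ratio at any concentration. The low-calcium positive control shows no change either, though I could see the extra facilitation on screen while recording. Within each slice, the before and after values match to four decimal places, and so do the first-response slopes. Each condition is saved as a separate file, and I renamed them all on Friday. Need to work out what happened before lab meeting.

The script is almost certainly comparing each recording with itself. Separate recordings don't give slopes that match to four decimal places, and your positive control visibly worked, so this output says nothing yet about amyloid.

The likeliest cause is that Friday's renaming broke the file matching. The script may now match only the slice ID and take the first hit for both conditions, or fail to find the second file and silently reuse the previous data. Next is a bug in the new script, such as calculating both results from the baseline variable. Least likely, but most serious, is that the renaming put copies of one recording under both names.

Copy the data folder before changing anything, and pause any sync that could overwrite older backups. Then take one low-calcium slice, print the full path and checksum of each file at the point of loading, and plot the loaded traces. If the paths are the same or a load fails, fix the matching. If the paths differ but the checksums match, the files are duplicates, so restore the originals from the rig computer or a backup from before Friday. If the checksums differ, the fault is in the code: identical plots point to the loader, and different plots to the calculation or export.

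For the rerun, have the script read a table listing slice, condition, concentration and filename. Check that table against your notebook and the acquisition times in the file headers, which survive renaming and will expose swapped labels too. Make the script stop if a file is missing or two conditions contain identical data.

Before lab meeting, measure that low-calcium pair by hand and confirm that the corrected script agrees. If time runs short, do the same for the highest amyloid dose and show those results, with the full series marked as awaiting reanalysis.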